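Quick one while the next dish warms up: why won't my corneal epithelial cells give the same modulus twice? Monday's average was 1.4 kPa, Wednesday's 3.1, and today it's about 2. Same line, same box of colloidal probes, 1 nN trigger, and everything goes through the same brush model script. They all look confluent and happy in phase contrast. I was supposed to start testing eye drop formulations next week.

My best bet is that the cultures differ in maturity, with calibration a close second. Corneal epithelial cells keep changing their junctions, cytoskeleton and mucins after confluence while looking much the same in phase contrast. Fix the seeding density, days past confluence and time since feeding, and keep passages close. Measure at one temperature in HEPES-buffered medium, allowing 15 minutes to settle and finishing within an hour.

Calibration is quicker to check, though. Probes from one box can differ substantially, so measure each spring constant and bead radius. Redo the deflection sensitivity on bare glass in liquid whenever the laser moves, since a 10% error there becomes about 20% in a thermal spring constant. Compare the three days' calibration values now, then start each session on the same gel of a few kPa. If the gel shifts with the cells, it's the measurement. If it holds steady, look at the cultures or the fit.

For the fit, take ten curves from each day and vary the force window. The brush model needs the brush almost fully compressed, and 1 nN may not manage that on a mucin-rich surface. If the modulus never plateaus, try 2 to 4 nN on today's dish, keeping indentation within roughly 10 to 20% of cell height and the speed fixed.

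Sampling could also contribute, because a few stiff cells or junctions can drag an average up. Measure over the centres of 20 to 30 cells across several fields and compare dish medians. Three sister dishes measured with one probe in one afternoon will show how much scatter you have within a day.

You can probably still start next week, even if some daily variation remains. Measure each dish before and after treatment, run a vehicle control daily, and compare fold changes across at least three independent cultures. Rinse back into the same medium before measuring, since the drops' viscosity and osmolality can alter the curves themselves.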